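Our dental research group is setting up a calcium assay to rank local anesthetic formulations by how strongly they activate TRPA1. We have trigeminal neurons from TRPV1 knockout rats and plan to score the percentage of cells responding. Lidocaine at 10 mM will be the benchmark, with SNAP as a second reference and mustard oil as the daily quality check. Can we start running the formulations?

First pilot each reference and a few formulations in both wildtype and knockout neurons, measuring amplitude as well as counts. In mouse cultures, TRPV1 deletion can nearly eliminate TRPA1 responses to SNAP while strong mustard oil still works. Lidocaine keeps most of its responders, though their signals shrink. Neither reference therefore predicts the other, and percentages alone could mislead your ranking. The SNAP evidence is slim and labs' findings are mixed, so you must check what happens in rat trigeminal cells.

Include wildtype wells given 1 µM BCTC against TRPV1 or 100 µM AP-18 against TRPA1, starting three minutes before stimulation, and confirm that both blockers work. If an AP-18-sensitive response survives BCTC but is lost in knockouts, suspect weakened TRPA1 and screen in acutely blocked wildtype cells.

To test that interpretation, pretreat knockouts for ten minutes with 100 µM forskolin and 50 µM m-3M3FBS, and look for recovery over untreated wells. Restored responses should disappear with AP-18 and be absent from ATP-responsive double knockout cells, if you can obtain them.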